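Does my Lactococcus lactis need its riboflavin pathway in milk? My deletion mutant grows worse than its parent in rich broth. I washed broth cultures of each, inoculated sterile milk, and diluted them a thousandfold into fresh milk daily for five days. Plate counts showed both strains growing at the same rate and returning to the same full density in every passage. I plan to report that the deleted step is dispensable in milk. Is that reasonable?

Yes, go ahead. Normal growth can mislead when an assay covers so few divisions that vitamin brought along from the starter culture can support them all. That is when you would first grow the inoculum with limiting riboflavin. Your thousandfold transfers, however, each require about ten doublings, giving roughly fifty overall. Any original reserve was diluted to insignificance early on, and the mutant still kept up in the last passage. Report the step as dispensable in milk under your conditions. Whether the cells take up the milk's riboflavin is a sensible next question.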